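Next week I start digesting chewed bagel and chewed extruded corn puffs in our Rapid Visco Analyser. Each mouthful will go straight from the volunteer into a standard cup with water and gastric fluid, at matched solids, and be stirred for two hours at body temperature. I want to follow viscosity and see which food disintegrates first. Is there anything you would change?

Chewed food starts as a cohesive lump, which the paddle can drag around a smooth cup unmixed. Give it fixed edges to break against by attaching three vertical plastic baffles, each 1 × 1 × 50 mm, evenly around the wall. Retain the standard paddle, leaving about 1 mm of clearance. Check in a practice run that it spins freely and carries no lump.

Use the baseline for comparative viscosity, and preserve the brief spikes, which probably mark fragments catching. The food whose spikes stop first probably disintegrates faster, though this evidence is only qualitative.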